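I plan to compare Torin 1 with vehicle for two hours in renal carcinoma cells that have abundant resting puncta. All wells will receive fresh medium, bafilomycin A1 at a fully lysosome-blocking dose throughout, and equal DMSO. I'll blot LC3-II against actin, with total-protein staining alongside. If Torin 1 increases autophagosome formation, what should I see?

Uneven loading is the familiar fear, but your two loading measures will catch it. A single endpoint can also conceal traffic when departures change, just as mouse abdominal macrophage counts can miss a movement defect, possibly because fewer cells enter and fewer leave. In high-flux cells, an mTOR inhibitor can even weaken the LC3-II band by speeding its destruction.

For that to happen, lysosomes must be working, and yours are fully blocked in both groups. There is no lysosomal clearance for Torin 1 to accelerate, so the difference between bands reflects formation. Expect more LC3-II with Torin 1 if formation increases. Run the plan as written, quantify unsaturated bands across independent replicates, and read an increase in the usual way.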